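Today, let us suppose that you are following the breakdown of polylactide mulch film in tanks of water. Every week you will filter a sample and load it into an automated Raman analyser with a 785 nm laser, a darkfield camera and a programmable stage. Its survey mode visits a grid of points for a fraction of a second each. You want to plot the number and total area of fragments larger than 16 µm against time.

The usual approach is to run the survey, cluster the spectra and count the patches, and its flaw is that visiting the whole field does not mean finding every particle. Fast maps of polylactide can miss roughly half, and they give much less area than optical targeting. If the loss comes from spectra too weak to classify, then a different laser could change how much you lose. Laboratories also disagree in their results, so you must test your own analyser.

Begin with a sparse filter, held flat, since touching fragments make an optical count read low. Choose a resolution that puts more than 50 pixels on your smallest target. For a round 16 µm fragment, that means 2 µm per pixel or a little finer.

Photograph in darkfield and apply an adaptive Gaussian threshold twice. Use windows above 49 pixels for large fragments and above 9 for small ones, scaled to your resolution. You will find more real particles than with a global Otsu threshold, and more false ones too. Tune the settings against hand-marked images for count, area and Feret diameters, remembering that the areas are estimates.

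Now comes the step that matters most. Keep those optical outlines, and use Raman only for identification. Send the stage to each particle's centre, collect about 20 seconds of signal and match it against a library. Four 5-second accumulations at 3 mW through a 20× objective work at 532 nm, so confirm a suitable power for your laser. Report unmatched particles as unidentified.

Finally, survey a few of those fields and overlay the results, comparing confirmed counts and outlines. If you are obliged to map, finer steps or longer exposures might narrow any gap, at a cost in time, and you would then compare again. Use survey mode for your weekly curve if the agreement is good enough to follow the changes you care about, and otherwise target the fragments optically from week one.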